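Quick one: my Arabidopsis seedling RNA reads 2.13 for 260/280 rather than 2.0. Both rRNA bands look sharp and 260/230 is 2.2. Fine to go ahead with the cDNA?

Yes, go ahead. A 260/280 of 2.13 is normal for clean RNA, and your 260/230 and sharp rRNA bands both point to a good prep. If the cDNA is for qPCR, treat the RNA with DNase first and include a no-RT control, since those ratios won't reveal genomic DNA.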